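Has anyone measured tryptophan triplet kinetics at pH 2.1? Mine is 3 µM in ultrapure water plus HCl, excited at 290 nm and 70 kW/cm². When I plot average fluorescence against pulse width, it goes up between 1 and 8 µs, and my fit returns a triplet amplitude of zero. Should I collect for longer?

Longer collection won't help, because that rise is masking your triplet. The likely explanation is that excitation turns dim cations into brighter zwitterions, which re-equilibrate slowly without buffer. Dissolve 0.477 g HEPES, add your tryptophan, titrate to pH 2.1 with HCl and make up to 50 mL. HEPES sounds odd at that pH, but 40 mM makes the rise negligible, apparently through faster proton transfer. At your top irradiance, check that the curves stop changing as you go from zero to 40 mM, then refit using the buffered sample.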